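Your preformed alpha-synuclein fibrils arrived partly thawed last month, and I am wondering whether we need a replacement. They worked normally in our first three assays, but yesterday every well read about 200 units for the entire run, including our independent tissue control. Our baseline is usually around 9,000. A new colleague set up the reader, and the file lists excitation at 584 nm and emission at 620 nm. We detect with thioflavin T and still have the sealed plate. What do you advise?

You probably don't need a replacement. The reader was set to the wrong wavelengths for thioflavin T, which needs excitation near 450 nm and emission near 480 nm. At 584/620 nm it is essentially invisible, which explains why even the baseline and your independent tissue control disappeared. Three normal assays also suggest that the fibrils survived shipping.

1. Keep the plate sealed and reread it today at 450/480 nm, using the gain and optics from a successful run, normally bottom reading. Negatives should return to roughly 9,000, with positives well above them.
2. If so, you can recover endpoint results, provided shaking and temperature were correct. Lag times are lost, and aggregation may have continued since the run ended, so repeat anything borderline or dependent on timing.
3. If everything still reads about 200, check the filters, gain and read direction using an old positive plate. If that reads normally, ThT was probably left out, so rerun with fresh mix.
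4. If the baseline returns but neither positive control is raised, check the shaking and temperature in the same file.

Consider replacement only if the fibrils fail or become consistently slower while the tissue control works. Store them in single-use aliquots at −80 °C, and save a locked ThT protocol so that anyone starting a run can check for the usual baseline on the first read.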